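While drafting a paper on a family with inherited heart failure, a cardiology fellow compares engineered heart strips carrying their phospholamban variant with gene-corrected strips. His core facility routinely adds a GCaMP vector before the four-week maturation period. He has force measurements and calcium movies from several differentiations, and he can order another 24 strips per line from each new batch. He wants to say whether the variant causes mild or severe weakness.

**1. What is the most important thing to do next?**

He should measure force in strips that have never expressed GCaMP. By binding calcium throughout maturation, the sensor can protect diseased cells and slightly impair healthy ones. Severe weakness could then look mild, however consistent the differentiations are.

He should allocate each line's 24 strips as eight untransduced, eight with empty vector and eight with sensor, using equal viral doses in the latter two arms and repeating across independent batches. He then measures post deflection at one age, pacing rate and bath calcium concentration.

**2. Which calculations belong in the paper?**

Within each arm, R is mean variant force divided by mean corrected force. The headline deficit is 1 − R(untransduced). Empty-vector versus untransduced strips tests the delivery itself.

The sensor's distortion is I = R(sensor)/R(empty vector), which exceeds one when weakness is concealed. A model of log force that accounts for batch supplies its confidence interval through the exponentiated genotype-by-vector interaction. Arms stay separate unless that interval rules out a distortion large enough to matter. He should also plot absolute forces, since stronger mutants and weaker controls both raise I. His older results must be described as obtained with the sensor and possibly well short of the true deficit.

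**3. What would support the idea that the sensor treated the disease?**

Stronger mutant strips with less cellular stress would support it. If force improves, he should assay BiP transcripts and phosphorylation of AMPK and pyruvate dehydrogenase. He should also try parvalbumin as an unrelated buffer, checking where it ends up, because nuclear protein may do little for force.

His movies may already show rescued physiology, so he should briefly load sensor-free cells with Fura-2 and include time to 80% decay. The dye also buffers, but avoids weeks of exposure. Evidence for rescue is narrow, and this family's cells may behave differently.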